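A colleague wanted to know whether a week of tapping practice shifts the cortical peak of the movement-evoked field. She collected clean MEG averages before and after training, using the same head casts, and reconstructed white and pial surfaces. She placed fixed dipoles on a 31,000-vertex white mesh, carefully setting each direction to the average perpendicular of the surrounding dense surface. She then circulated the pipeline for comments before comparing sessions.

The averaging is unlikely to improve her model. It alters directions by some 10°, and MEG needs about 15° to tell. Joining each white vertex to its pial counterpart alters them by some 25° and tends to fit better.

She should keep identical vertex indices in both meshes, use the normalized pial-minus-white vectors as directions, and redo the lead fields. Because this is not widely tested, she should check for a free energy advantage above 3 over plain mesh normals. Orientation alone can displace peaks by about a centimetre, so both sessions need the same chosen directions.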